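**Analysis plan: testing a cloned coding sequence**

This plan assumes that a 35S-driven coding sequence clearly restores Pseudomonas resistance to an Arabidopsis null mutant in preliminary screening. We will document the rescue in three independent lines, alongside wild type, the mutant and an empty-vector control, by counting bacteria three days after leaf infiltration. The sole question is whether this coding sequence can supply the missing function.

**Rationale**

Expression during infection matters when a conclusion depends on dose, or when a construct seems to do nothing. In Pseudomonas-infiltrated leaves, the product of a 35S transgene may decrease, remain constant or increase over the first day or so. Experience is inconsistent from one laboratory to another, so anyone drawing those conclusions should measure their own line against infected wild type, early on and at scoring.

Our question concerns a clear rescue in a null background. The mutant has no functional native product, so resistance that depends on the construct shows that it supplied enough. A rise or fall after infiltration would leave that answer intact. A standard complementation analysis is therefore sufficient.

**Procedure**

1. We will genotype all three lines to confirm that they carry the construct and are homozygous for the null allele.

2. We will confirm transgene expression in untreated leaves as part of routine line characterisation.

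3. We will grow all genotypes together in randomised positions and infiltrate leaves of matching age with the same suspension.

4. We will take leaf discs just after infiltration to verify equal starting loads, and again on day three. Plates will be counted without knowledge of genotype.

5. We will convert counts to log10 colony-forming units per square centimetre, treating each plant as one replicate.

6. We will run the assay on three occasions and fit a linear model with genotype and occasion as factors. Each line will be compared with the empty-vector control using Dunnett's adjustment.

7. We will report differences with confidence intervals, showing wild type and the untransformed mutant so that readers can judge the extent of rescue.

**Decision**

If the independent lines support clearly less bacterial growth than the empty-vector control, we will conclude that the coding sequence can restore resistance, and write it up without an expression time course in infected leaves.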